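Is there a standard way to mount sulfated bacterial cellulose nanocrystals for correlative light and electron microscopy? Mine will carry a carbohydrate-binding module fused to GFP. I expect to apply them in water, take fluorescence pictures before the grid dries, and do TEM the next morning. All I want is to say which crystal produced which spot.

Apply them in 1% gelatin. From water, they shift and are prone to clumping as the grid dries, so by morning your pictures would no longer identify them. Nor should you dry them down before taking the pictures, as the fluorescence drops sharply. Whether the movement comes from drying tugging at loose crystals, as seems most plausible, or from a poor grip on certain grids, you would prepare them the same way:

1. Weigh out equal amounts of labeled suspension at 0.002 mg/mL and 2% food-grade gelatin, and mix.
2. Give the mixture 15 minutes at 45 °C, then let it reach room temperature.
3. Leave 5 µL on a finder grid for 2 minutes and blot off the excess.
4. Photograph spots in the openings, away from the glow of the bars, and note their coordinates.
5. Dry the grid and revisit those coordinates by TEM.

The crystals stay bright, clump less and show through the gelatin in TEM, where some spots will correspond to what look like single crystals. Make your first grids with gelatin.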